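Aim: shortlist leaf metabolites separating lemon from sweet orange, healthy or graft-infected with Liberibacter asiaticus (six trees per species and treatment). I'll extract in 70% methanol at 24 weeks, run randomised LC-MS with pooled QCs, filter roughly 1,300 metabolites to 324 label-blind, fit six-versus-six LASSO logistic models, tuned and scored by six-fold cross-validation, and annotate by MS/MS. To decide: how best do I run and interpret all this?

With 324 variables and twelve trees, LASSO can fit noise, and scoring on the folds used for tuning flatters its accuracy. To spoil your shortlist, though, chance differences would have to rival real ones. A noise variable perfectly separates six from six with probability 2 in 924, so you would expect fewer than one such metabolite per comparison. Lemon and sweet orange differ substantially in flavonoids and coumarins, so real separators should greatly outnumber accidental ones. Your label-blind filter doesn't leak group identity either.

That abundance of signal does affect interpretation. LASSO retains only a handful of variables here and chooses somewhat arbitrarily among correlated ones. The selected compounds can be good markers even though their membership changes between fits, and omission doesn't mean a compound is unchanged.

I would go ahead, comparing species separately within healthy and infected trees, with infection confirmed by qPCR. Use the pooled QCs to correct drift and remove unreliable features, collapse adducts and in-source fragments, and log-transform. Hold out one tree of each species per fold, scale within the training folds and favour the stronger one-standard-error penalty. Rank candidates by how often they recur across resampled fits, alongside fold changes and individual-tree plots, then take them and their close correlates to MS/MS. Expect clear species separation. Treat markers shared by both comparisons as stable species differences, and test a species-by-infection interaction before calling any infection-specific. Report the cross-validation score as a tuning result, using nested validation if you want to quote predictive accuracy.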